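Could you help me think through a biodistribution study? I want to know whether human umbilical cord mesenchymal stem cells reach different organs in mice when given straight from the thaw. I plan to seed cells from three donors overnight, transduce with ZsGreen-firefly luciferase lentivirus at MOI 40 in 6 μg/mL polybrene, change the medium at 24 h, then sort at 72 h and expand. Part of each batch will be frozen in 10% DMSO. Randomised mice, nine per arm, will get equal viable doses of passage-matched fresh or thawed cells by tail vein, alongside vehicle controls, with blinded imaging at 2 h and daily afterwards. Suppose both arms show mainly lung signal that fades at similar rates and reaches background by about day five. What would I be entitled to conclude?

Let's follow a cell through the experiment. It meets virus and polybrene, gets sorted and then divides repeatedly. That could slow its growth or alter differentiation, but both arms share this history. To spoil our comparison, labelling would have to change where cells lodge or erase their response to freezing. Lodging depends largely on these cells being wider than lung capillaries, so that is unlikely.

Next, our cell is either harvested or thawed, and waits in a syringe. The thawed cell has stressed membranes and a disturbed cytoskeleton. Recovery takes many hours in culture, so with prompt injection we really are delivering the post-thaw state. Within seconds it reaches the lung and sticks. At two hours, low ATP might dim its luciferase, which would affect brightness much more than apparent location.

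If it then dies, it goes dark, even if its remains travel to the liver. If it escapes alive to a deep organ with only a few companions, we may miss it. That limits claims about small populations, but a major redistribution of living cells should show.

We can therefore conclude that, for these three donors in this mouse model, giving cells straight from the thaw made no detectable difference to the gross distribution or persistence of viable labelled cells. Both preparations lodged mainly in the lungs and fell below detection by about day five. We haven't shown that every cell was eliminated, that none reached other organs, or that therapeutic potency is equal.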